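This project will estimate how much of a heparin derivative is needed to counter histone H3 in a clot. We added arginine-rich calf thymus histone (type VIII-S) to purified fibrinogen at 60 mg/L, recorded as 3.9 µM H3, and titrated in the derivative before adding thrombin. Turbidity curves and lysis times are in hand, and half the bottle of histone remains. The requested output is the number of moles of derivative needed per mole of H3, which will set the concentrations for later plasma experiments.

The requested ratio cannot be obtained by dividing by 3.9 µM. "Arginine-rich" describes amino acid content and fits H4 as well as H3, and the core histones purify together. Expect type VIII-S to be mainly H4 and H2 variants, with little H3. That expectation rests on one laboratory's evidence, so measurements of our bottle will take precedence.

1. We will relabel the existing titrations as neutralization of mixed core histones at 60 mg/L, give the lot number, and express the result as mass of derivative per mass of total histone.

2. We will analyze a tryptic digest of the remaining powder by LC-MS/MS, grouping variants by family and counting each shared peptide once. A weak H3 signal will not by itself be grounds for rejecting the digest.

3. We will check the proportions by quantitative immunoblotting against purified standards, since trypsin cuts H3 into short peptides that can be undercounted. Turbidity and fiber thickness will play no part in identification, because the fraction's effects on both are inconsistent.

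4. Only then will we calculate molarities, as µM = mass fraction × total mg/L ÷ molecular mass in kDa. We will use 15.3 for H3, 11.3 for H4, and about 14 for H2A or H2B. If the H3 fraction were 0.10, the clots would have contained 0.39 µM H3, a tenth of the recorded value.

5. We will repeat the titration with recombinant H3, including histone-free clots at each derivative concentration, and take the requested ratio from that series alone.

The last step matters most. Correcting the denominator cannot rescue the original ratio, because the other histones can also bind the derivative and alter the clot. The plasma concentrations will therefore be chosen after the recombinant series is complete.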